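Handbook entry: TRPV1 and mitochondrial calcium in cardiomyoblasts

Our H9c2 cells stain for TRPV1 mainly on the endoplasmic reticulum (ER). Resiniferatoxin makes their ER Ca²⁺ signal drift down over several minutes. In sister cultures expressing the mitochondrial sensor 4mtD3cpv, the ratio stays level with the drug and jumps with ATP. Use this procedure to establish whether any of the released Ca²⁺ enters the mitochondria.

A slow ER leak competes with SERCA reuptake, so matrix Ca²⁺ may barely exceed its resting 0.1 µM. The 4mtD3cpv sensor (Kd about 0.6 µM) can miss that rise while reporting ATP well.

1. Transfect with mito-R-GECO1 (reported Kd about 0.14 µM) 48 hours ahead. This choice matters most, because sensitivity here outweighs a ratio's protection against artifacts.
2. Use Ca²⁺-free buffer with 1 mM EGTA to exclude influx. Record a baseline through RFP filters, imaging every 5 seconds at room temperature.
3. Add resiniferatoxin and keep recording for several minutes. Titrate up to 10 µM, ideally against an ER sensor, since the EC50 is poorly defined and nanomolar doses may fail. Never preincubate, because the early rise becomes a fall by 30 minutes.
4. Finish with 1 µM ionomycin to show that the sensor responds and stores remain.
5. Subtract background and calculate (F − F₀)/F₀ per cell, with F₀ as baseline fluorescence. Compare with time-matched vehicle to account for drift, and report the fraction responding.
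6. Give separate coverslips 100 µM ATP as a positive control. This only proves that large releases are detectable, so confirm ER release and try a more sensitive probe before accepting a negative. Cytosolic Fura-2 may also barely move.
7. Test specificity by pretreating with 10 µM 5′-iodoresiniferatoxin, which should block most release. Run it alone too, as it can lower the matrix signal. Knockdown helps exclude off-target effects at these doses.
8. Measure matrix pH in parallel, because alkalinization can brighten R-GECO1.

The evidence for this sensor choice is narrow and lacks a pH control, so compare both probes in your own cultures. Published Kd values vary, and dynamic range may contribute. Keep 4mtD3cpv for resting levels and larger transients, which can saturate a high-affinity probe.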